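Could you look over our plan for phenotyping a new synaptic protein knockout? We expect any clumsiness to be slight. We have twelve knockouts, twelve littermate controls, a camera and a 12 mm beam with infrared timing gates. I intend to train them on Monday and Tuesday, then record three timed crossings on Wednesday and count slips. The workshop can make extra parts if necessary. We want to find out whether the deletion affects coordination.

Add 10, 8 and 6 mm beams, and classify every filmed trial as walk, crawl or fail before reading the timers. Your gates cannot distinguish walking from equally quick belly-dragging or side-clasping, so clumsy knockouts could look normal.

Score without knowing genotype. For each mouse, divide walked trials by attempted trials, falls included. Compare this fraction, times and slips at each diameter, since only the intermediate beams or the narrowest may expose a difference.

This masking hasn't appeared in every lab, so check whether your crawlers match your walkers' speed on the same beam.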